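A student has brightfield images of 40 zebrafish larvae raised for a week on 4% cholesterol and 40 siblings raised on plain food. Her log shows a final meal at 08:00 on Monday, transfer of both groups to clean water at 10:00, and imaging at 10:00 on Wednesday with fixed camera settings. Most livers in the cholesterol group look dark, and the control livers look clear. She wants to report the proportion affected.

Question 1. When would simply counting dark livers underestimate the response?

It would do so if larvae were scored soon after eating or only a day later. Cholesterol-induced opacity strengthens over roughly two days without food, so some responders still appear clear at those earlier times.

Question 2. Does that concern apply to her images?

It does not. Both groups left their food on Monday morning and were photographed 48 hours later, so opacity had time to develop. She has no reason to adjust the count or repeat the work with a longer wait, which has no demonstrated advantage. The clear controls also argue against starvation alone explaining the dark livers.

Question 3. How should she proceed?

She should count as planned, dividing the number of dark livers by the number scored for each diet. She can support the scores with the ratio of liver to adjacent muscle mean gray value, and with routine lipid staining of a subset. The proportions can be reported as fasting-associated steatosis at 48 hours.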